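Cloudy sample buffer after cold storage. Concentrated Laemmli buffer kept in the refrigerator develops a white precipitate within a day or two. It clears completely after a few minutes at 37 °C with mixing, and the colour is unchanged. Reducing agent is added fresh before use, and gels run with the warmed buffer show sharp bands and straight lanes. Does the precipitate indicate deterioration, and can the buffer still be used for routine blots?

No, the buffer hasn't deteriorated, and you can keep using it. The precipitate is SDS, which readily comes out of concentrated solutions in the cold. Complete clearing on warming and sharp bands are just what you'd expect from good buffer, and repeated warming to 37 °C does it no harm.

The only real risk is pipetting while it is cloudy, because the SDS is then unevenly distributed, which changes both what you add and what remains in the tube. Make sure it is fully clear and mixed first.

- The simplest fix is to store it tightly capped at room temperature, where it keeps for months without reducing agent. A 6× stock may still need warming in a cool lab.
- Keep adding reducing agent fresh, to a final 50 to 100 mM DTT or 2.5 to 5% β-mercaptoethanol in the sample.
- If you prefer it ready to use, freeze small aliquots containing DTT at −20 °C and warm each once.

Prepared samples can cloud on ice for the same reason, so leave them at room temperature between heating and loading. I'd replace the stock only if it stops clearing with warming or your gels begin to suffer.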